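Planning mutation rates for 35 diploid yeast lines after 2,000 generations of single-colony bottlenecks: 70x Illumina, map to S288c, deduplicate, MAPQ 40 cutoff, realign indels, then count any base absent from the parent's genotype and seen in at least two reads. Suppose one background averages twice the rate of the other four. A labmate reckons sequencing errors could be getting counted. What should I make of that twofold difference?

The count responds to any two reads sharing a non-parental base, whatever produced them. A real heterozygous mutation fixed through the bottlenecks should appear in about 35 of 70 reads, whereas this rule accepts about 3%. The useful question is what it would report if no mutations had occurred.

Taking a rough error rate of 0.1% per base, each particular wrong base is expected 0.023 times per site at 70-fold. The chance of seeing it at least twice is about 0.00027. With three alternative bases and 12 million sites, that gives roughly 10,000 false calls per line. Even a tenfold lower error rate leaves about 100. By comparison, a typical rate of roughly 2 × 10⁻¹⁰ per base per generation, over 24 million bases and 2,000 generations, gives about 10 real substitutions.

The filters do not close this gap. MAPQ measures confidence in a read's placement, deduplication leaves independent errors intact, and indel realignment addresses only one source of mismatches. Excluding the parent's genotype removes inherited alleles but leaves fresh errors.

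Nor will the noise cancel between backgrounds. It scales approximately with the square of both depth and error rate, so about 40% more of either doubles the count. A background more divergent from S288c can also yield more mismapped reads. Conversely, a true doubling from 10 to 20 mutations would be invisible among thousands of errors.

The labmate is right: as planned, the calls would be overwhelmingly errors, and the twofold difference would be no evidence of a different mutation rate. Variants should be recalled from diploid genotype likelihoods, requiring good base quality, both strands, an allele fraction of roughly 30 to 70% (or near 100%), and absence from parental reads and sibling lines. Rates should then be expressed per callable base. Only a difference surviving that analysis merits a biological interpretation.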